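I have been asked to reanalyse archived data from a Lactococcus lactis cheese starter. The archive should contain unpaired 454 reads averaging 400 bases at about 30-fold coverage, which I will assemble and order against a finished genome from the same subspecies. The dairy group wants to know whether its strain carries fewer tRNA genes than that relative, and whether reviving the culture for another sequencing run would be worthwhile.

It would be easy to count tRNAs in the ordered draft and subtract from the published figure. But E. coli K-12 drafts made from this sort of read with Newbler and SynMap show only around half their tRNA genes, and 50-fold coverage does not cure it. Almost all the absent ones belong to tandem clusters and rRNA operons at contig breaks. If, as seems likely, the trouble is reads that cannot get from one side of a repeat to the other, my starter is vulnerable wherever it has similar repeats. I need its own figure instead of borrowing one half.

The core of the job is three scans with the same predictor and settings: the finished relative, every contig I assemble, and the ordered sequence. I must save the unplaced contigs for this.

Next I align the draft to the relative and go through the tRNA loci individually. A gene in the published annotation but absent from my reference scan is a prediction difference. One present in the contigs but absent from the ordered sequence was dropped in ordering. One absent from all contigs is either unassembled or really gone.

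For that last group I search the raw reads, using flanking sequence to tell identical copies apart where I can. Isolated genes well away from breaks get particular attention as candidates for real loss.

If the gaps coincide with repeat breaks, I will keep the tRNA-bearing unplaced contigs and set a lower expectation from trusted assemblies put through the same pipeline. I will state which sequences each count came from, and use contig numbers as a separate check on depth.

Should the group need every locus, I will propose trying repeat-spanning reads on one sample and confirming recovery first. For now, I will do the locus comparison and leave the culture in the freezer.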